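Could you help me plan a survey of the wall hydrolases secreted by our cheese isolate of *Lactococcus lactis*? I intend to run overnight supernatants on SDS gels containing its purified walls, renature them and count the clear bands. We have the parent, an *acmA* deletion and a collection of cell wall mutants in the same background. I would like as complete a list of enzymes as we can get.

I would broaden the substrates first. In *Enterococcus faecalis* JH2-2, parental walls miss the hydrolase AtlE, whereas autoclaved cells of a poorly cross-linked mutant reveal it. That success is established only for AtlE, so treat it as something to try in your isolate.

1. Choose a mutant with reduced cross-linking from your collection, if one is available. Keep to your own background, since hydrolases can be selective about strains.
2. Grow mutant and parent to an OD600 near 0.3, harvest and autoclave them.
3. Strip half of each with trichloroacetic acid or 1 M HCl, then wash all the portions. Always retain the unstripped halves. In suspension, stripping helps some enzymes but stops AtlE completely, although those effects are not established in gels.
4. Cast four gels with equal amounts of the four preparations.
5. Give each gel 20 µL samples of the same overnight supernatants, a known hydrolase and sterile medium.
6. Renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, containing 0.1% Triton.
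7. Assign any new band by deleting and complementing the candidate gene.

Why should a hidden enzyme appear? The likeliest explanation is that a loosely connected wall needs fewer cuts to clear, but this is unproven. Using autoclaved whole cells, perhaps together with longer renaturation, may be sufficient, and weakened cells have not been shown to outperform parental cells prepared identically.

That uncertainty is why the parent is included, and the plan is the same under either explanation. A reproducibly clearer band on the mutant shows a benefit beyond preparation, without identifying cross-linking as the cause. If the bands are equal, continue with autoclaved parental cells. If a sample is blank everywhere, it may still contain an enzyme, so take it into a suspension assay. Start with all four gels and build your list from them together.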